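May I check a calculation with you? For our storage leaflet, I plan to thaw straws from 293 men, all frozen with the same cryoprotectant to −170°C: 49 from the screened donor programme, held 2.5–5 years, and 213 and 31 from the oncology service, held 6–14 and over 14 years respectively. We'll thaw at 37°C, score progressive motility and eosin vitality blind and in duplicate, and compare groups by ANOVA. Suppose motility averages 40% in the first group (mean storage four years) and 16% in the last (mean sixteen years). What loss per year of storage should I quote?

The arithmetic gives 24 percentage points over twelve years, or two points a year. But that assumes the groups started alike, and would they have? Donors are selected for good semen that survives freezing well, whereas cancer patients often bank poor samples. That alone could plausibly produce your whole gap, and blind scoring won't remove it. Meanwhile, at −170°C chemistry has essentially stopped, so I'd expect very little deterioration in straws kept continuously cold.

So I wouldn't quote an annual loss from these data, which probably reflect who was frozen. Instead, compare each man's result with his original post-freeze test thaw, if recorded, and see whether the change grows with storage time within the oncology patients.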